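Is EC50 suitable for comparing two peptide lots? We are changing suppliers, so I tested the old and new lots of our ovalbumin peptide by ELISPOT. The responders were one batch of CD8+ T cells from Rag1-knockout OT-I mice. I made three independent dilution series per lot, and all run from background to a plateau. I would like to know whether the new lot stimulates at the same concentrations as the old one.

Yes, fit the usual sigmoids and compare their EC50s. A midpoint can be misleading in a polyclonal line, where a few sensitive clones keep responding at doses far below those the majority needs. Your Rag-deficient OT-I cells all carry the same receptor, so that mixture is absent. Fit a four-parameter logistic curve to each series, check that slopes and plateaus agree, and compare log EC50s. Report the new-to-old ratio with its confidence interval, and accept the lot if that interval lies within the tolerance your experiments allow.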